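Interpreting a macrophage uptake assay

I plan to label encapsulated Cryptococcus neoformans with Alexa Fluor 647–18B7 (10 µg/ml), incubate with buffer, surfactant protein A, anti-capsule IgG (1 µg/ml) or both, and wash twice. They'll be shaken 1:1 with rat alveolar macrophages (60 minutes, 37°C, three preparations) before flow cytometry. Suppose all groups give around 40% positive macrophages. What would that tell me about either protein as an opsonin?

The 18B7 antibody labels Cryptococcus by binding its capsular polysaccharide, and it is itself a potent opsonic IgG. The small dye should matter little, but the antibody carrying it promotes attachment and uptake, and 10 µg/ml is a typical opsonising dose. It stays bound through washing, so every group, including the buffer control, reaches the macrophages already opsonised. Your test IgG is added at a tenth of that concentration and may also compete for occupied sites.

A uniform 40% would therefore tell you only that neither protein adds detectable association on top of 18B7. It would not show that either lacks opsonic activity. Unopsonised encapsulated cells are normally taken up poorly, so such a high buffer value, together with no response to anti-capsule IgG, points to the label driving uptake.

Repeat with an antibody-free label, such as FITC or a fluorescent strain, and keep 18B7 as a separate positive control. Quench external FITC with trypan blue to distinguish attachment from ingestion. Once buffer is low and IgG raises uptake, you can judge surfactant protein A.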